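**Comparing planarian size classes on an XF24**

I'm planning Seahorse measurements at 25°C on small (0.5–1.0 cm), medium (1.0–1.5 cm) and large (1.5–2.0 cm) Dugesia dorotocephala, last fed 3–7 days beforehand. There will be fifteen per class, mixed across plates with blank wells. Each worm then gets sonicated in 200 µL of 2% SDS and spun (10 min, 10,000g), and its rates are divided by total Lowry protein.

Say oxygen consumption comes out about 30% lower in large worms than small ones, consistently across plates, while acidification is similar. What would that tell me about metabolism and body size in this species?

It would tell you that larger worms respire more slowly per unit protein, so whole-animal oxygen consumption rises less than proportionally with size. That is the usual direction of metabolic scaling. As a rough illustration, if large worms contain ten times as much protein, a 30% lower specific rate corresponds to a scaling exponent of about 0.85.

Could dividing by protein create the difference? For respiration per unit body mass to be equal, large worms would have to yield about 43% more protein per milligram than small ones. Composition can shift with size, but that would be a very large shift within one species on the same feeding schedule. Sonication in 2% SDS also dissolves these soft animals well. If extraction did fall short, it would most likely do so in the largest worms, raising their apparent rate and shrinking the difference you saw. Protein is therefore a reasonable measure of size here, and mixing classes across plates guards against plate effects.

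Similar acidification means that net acid output per unit protein does not detectably fall along with respiration. Because that signal combines respiratory CO₂ with other acids, it does not by itself specify glycolytic rate.

To quantify the relationship, plot log oxygen consumption per worm against log total protein for all 45 animals, including plate in the model. The slope is your protein-based scaling exponent at 25°C, and it should be below one.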